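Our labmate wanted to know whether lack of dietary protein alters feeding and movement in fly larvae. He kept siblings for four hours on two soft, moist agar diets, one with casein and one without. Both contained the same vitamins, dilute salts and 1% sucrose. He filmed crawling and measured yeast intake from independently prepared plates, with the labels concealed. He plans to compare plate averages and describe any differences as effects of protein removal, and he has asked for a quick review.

His plan is sound. Protein deprivation becomes hard to interpret when it is imposed with a strong sugar solution, such as 20% sucrose. That treatment also pulls water from larvae, so they may crawl faster from thirst while eating yeast from protein hunger. Each behavior then has to be retested after a spell on plain water.

Here the sucrose is 1%, which is 10 g/L divided by 342 g/mol, or about 0.03 M. It is a twentieth of that strength and is identical in two moist diets. The deprived larvae face no extra osmotic load, so there is no reason to add a water recovery step.

He should proceed by calculating mean speed and yeast intake for each plate, comparing the diets with plates as the independent units, and giving each difference with its confidence interval. Greater yeast intake on the casein-free diet can be read as increased protein appetite. A change in crawling, if there is one, can be reported as an effect of removing dietary protein, just as he proposes.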